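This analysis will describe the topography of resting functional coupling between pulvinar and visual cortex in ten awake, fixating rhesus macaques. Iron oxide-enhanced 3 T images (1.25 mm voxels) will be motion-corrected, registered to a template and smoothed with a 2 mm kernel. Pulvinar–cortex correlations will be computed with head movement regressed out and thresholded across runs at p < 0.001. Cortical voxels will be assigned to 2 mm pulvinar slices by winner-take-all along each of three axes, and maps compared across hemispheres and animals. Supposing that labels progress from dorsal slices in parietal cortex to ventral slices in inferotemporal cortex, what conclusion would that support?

Winner-take-all compares slices as though they differed only in their coupling, but they also differ in voxel count, noise and contamination from neighbouring tissue. These differences won't cancel across hemispheres or animals, which share the same geometry. However, a cleaner slice would tend to win throughout cortex. Reversing the winner between parietal and inferotemporal cortex requires a regionally specific signal. Smoothing could supply one within a few millimetres of the pulvinar, but most of these cortical territories lie well beyond its reach.

Discarding the runners-up also matters, because adjacent 2 mm slices share signal and a narrow win looks as decisive as a large one. That can shift boundaries by a slice or make overlapping zones look sharply divided. Near-ties alone would not produce an orderly progression across lobes, though, and the full correlation profiles will show how broad the preferences are.

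Provided it recurs across hemispheres and animals, the result would support a coarse dorsoventral topography of resting coupling, with dorsal pulvinar preferentially coupled to parietal, dorsal-stream cortex and ventral pulvinar to inferotemporal, ventral-stream cortex. This agrees with known macaque anatomy, although the correlations themselves would not establish exclusive, direct or directional connections.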